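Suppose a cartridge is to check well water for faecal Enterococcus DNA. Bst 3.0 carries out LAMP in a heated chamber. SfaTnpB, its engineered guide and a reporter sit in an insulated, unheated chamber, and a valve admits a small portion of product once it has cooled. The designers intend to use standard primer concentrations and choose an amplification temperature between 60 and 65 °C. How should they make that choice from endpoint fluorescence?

Begin with how the light arises. The polymerase makes target, the target activates the nuclease, and the nuclease cuts reporter. Until reporter runs short, signal above background is roughly proportional to activated nuclease × cleavage rate × detection time.

When both enzymes work in one pot, a single temperature and mix must serve both amplification and cleavage. Primers and polymerase together inhibit SfaTnpB, and a full-strength mix stays dark at 54–65 °C despite amplifying. That format calls for 46–48 °C and reduced primers.

In this cartridge, the nuclease waits in an unheated chamber and receives only a little cooled product. The heater setting therefore enters the expression only through the amount of target delivered. It follows that the temperature should be chosen for efficient, specific amplification, as in ordinary LAMP.

Run a dilution series of Enterococcus DNA and no-template controls at several settings from 60 to 65 °C, holding transfer volume and detection time constant. Keep the standard primer concentrations, and adopt the setting that reliably detects the lowest input with clean blanks.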